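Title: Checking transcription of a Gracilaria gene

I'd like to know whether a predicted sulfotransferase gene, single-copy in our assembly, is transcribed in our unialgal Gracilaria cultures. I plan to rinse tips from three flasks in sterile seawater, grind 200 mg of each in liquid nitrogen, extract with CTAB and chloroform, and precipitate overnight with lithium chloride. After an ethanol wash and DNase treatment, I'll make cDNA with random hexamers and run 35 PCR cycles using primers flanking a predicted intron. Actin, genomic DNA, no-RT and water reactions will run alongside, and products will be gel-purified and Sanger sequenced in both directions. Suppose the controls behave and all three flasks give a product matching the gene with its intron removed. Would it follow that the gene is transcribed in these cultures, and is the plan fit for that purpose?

A PCR product demonstrates transcription only if it came from RNA and belongs to the intended gene. Genomic carryover is the obvious alternative, since lithium chloride and DNase may leave traces that 35 cycles could detect. Genomic template would retain the intron, however, whereas the sequenced product lacks it. An intronless copy missed by the assembly should give a short band in the genomic DNA reaction and, if carried over, in the no-RT reaction. Well-behaved controls make that explanation unlikely, and clean water and no-RT reactions also argue against stray amplicon.

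Unialgal cultures can still carry bacteria, which rinsing will not fully remove, and random hexamers will copy their RNA too. Bacteria may have sulfotransferases, but they would not be expected to yield this exact sequence with a spliceosomal intron precisely removed. A eukaryotic contaminant would need both to have contributed the gene to the assembly and to be present in all three flasks, and nothing stated points to that.

Gracilaria is rich in sulfated polysaccharides that can accompany RNA and inhibit enzymes. Actin is probably much more abundant than the target, so its success would not guarantee enough sensitivity to trust a negative result. Here the target has amplified, and inhibition cannot create a correctly spliced sequence. Similarly, preferential amplification of the shorter product could exaggerate the spliced fraction, but no comparison of amounts is being made.

Thirty-five cycles can detect rare transcripts, so the result would not establish strong expression, translation or enzyme activity. Sampling tips also says little about older tissue. Neither limit affects the question, because transcription in the tips is transcription in the cultures.

It would follow, with high confidence, that the gene is transcribed and its RNA spliced in these cultures under the sampled conditions. The risk of a misleading positive is low, and the plan is fit for its purpose and should go ahead as written.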